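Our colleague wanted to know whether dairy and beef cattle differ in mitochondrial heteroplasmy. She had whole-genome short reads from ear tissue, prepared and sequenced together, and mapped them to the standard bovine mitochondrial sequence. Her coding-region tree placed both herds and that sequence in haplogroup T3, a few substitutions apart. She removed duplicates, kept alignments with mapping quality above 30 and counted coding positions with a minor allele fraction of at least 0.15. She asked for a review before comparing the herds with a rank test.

Apparent heteroplasmy depends partly on how far a sample's mitochondrial genome lies from the mapping reference. Animals from another deep maternal lineage can gain false mixed sites despite high depth and strict filters. Had one herd carried zebu mitochondria, she would have needed to remap those animals to a zebu reference before counting or excluding anything.

Her tree, however, puts every animal in the same shallow haplogroup as the reference. Dairy and beef are production types, and here they do not correspond to separate maternal lineages. Neither herd is at a mapping disadvantage, so a second reference would have nothing to correct.

She should keep her alignments and proceed. After the usual check that depth and callable positions are comparable, she can apply a Wilcoxon rank-sum test to the counts per animal and report both distributions. Individual calls may still come from contamination or nuclear copies of mitochondrial DNA, so extreme animals deserve inspection, but her choice of reference is sound.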